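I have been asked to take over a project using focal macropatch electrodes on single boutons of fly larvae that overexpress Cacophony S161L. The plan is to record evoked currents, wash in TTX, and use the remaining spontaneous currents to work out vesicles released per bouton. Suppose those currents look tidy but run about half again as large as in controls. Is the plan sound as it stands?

Most people would divide the evoked current by the mean mini, trusting TTX to leave only single vesicles. I can't assume that. TTX tests dependence on nerve firing, and minis in these larvae can stay enlarged despite it. They might be multivesicular or truly bigger quanta, and recording from one bouton doesn't distinguish those possibilities. If the quantum is unchanged, I would come out about a third low.

So I need a separate measure of one quantum. Before adding TTX, I'll stimulate in low calcium, starting at 0.14 mM and adjusting until about 80% of trials fail at my patch. I'll collect about 100 successes and find the first peak above the failures, in a few preparations per genotype. Focal amplitudes depend on the seal, so I'll compare peak and minis without moving the electrode. This is workable, though not proven better.

If the peak matches the minis, I'll keep the plan. If none resolves, I'll report currents and failure rates. If it is normal and below the mean mini, I'll try it as my divisor.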